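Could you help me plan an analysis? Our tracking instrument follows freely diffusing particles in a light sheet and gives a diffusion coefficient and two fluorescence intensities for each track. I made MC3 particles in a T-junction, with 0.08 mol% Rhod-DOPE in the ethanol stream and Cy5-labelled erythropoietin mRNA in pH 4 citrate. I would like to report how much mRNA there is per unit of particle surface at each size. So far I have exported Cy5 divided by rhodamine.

Reporting that ratio as mRNA per surface would probably suggest, wrongly, that this quantity hardly depends on size. Expect your rhodamine to scale with volume, just as the cargo does. Rhod-DOPE is negatively charged, and MC3 is positive in your citrate buffer, so the dye is probably packed inside with the RNA. That would happen during assembly, whichever instrument you use afterwards.

1. Obtain each radius from diffusion, using r = kT/(6πηD), where η is viscosity. Keep long tracks from evenly illuminated regions, because noisy radii flatten fitted slopes.
2. Set aside particles without Cy5, then fit log intensity against log radius in both channels. A slope near 3 means volume, and one near 2 means area.
3. Plot log rhodamine against log Cy5 to bypass sizing errors. With uniform loading, a volume label gives 1 and a surface label gives 2/3.
4. Report Cy5/(4πr²). For a fluorescent measure of area, prepare a batch with labelled PEG-lipid and confirm a radius exponent near 2.

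Do run these checks, since the evidence comes from few formulations and the charge explanation has not been tested directly.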